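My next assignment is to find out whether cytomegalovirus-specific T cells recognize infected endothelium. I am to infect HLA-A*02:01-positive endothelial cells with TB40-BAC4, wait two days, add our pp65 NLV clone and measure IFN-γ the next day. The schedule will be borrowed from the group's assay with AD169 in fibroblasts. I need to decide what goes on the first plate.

I could easily blame a blank result on the endothelium, but I am changing the virus too. In MRC-5 fibroblasts, NLV clones that see AD169 can produce just background IFN-γ when introduced 48 hours into TB40-BAC4 infection. Whether endothelial cells behave that way is unsettled. Even fibroblast results vary by lab, with engineered T cells responding to TB40 when present continuously.

My starting point is therefore a pilot with TB40-BAC4 in both endothelial cells and MRC-5. Each cell type gets uninfected and peptide-loaded wells, and AD169-infected MRC-5 will link the plate to our usual assay. I will confirm infection by staining spare wells. Within each cell type I will hold the dose steady, add T cells at either zero or 48 hours, and sample undiluted medium one and two days later.

If peptide works but infection gives nothing, I will try a longer uninterrupted co-culture first, then vary avidity or dose individually. I will adopt pp65 for this project only once infected endothelial cells themselves give a signal.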